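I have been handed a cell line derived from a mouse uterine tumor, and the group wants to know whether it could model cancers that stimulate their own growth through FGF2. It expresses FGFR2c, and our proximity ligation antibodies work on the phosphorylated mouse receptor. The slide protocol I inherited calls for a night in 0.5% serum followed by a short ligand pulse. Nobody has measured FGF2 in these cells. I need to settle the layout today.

I should run the main test in 10% serum and keep the 16 hours in 0.5% as a side-by-side comparison. The inherited protocol asks whether cells can respond to a pulse. My question depends on what they produce, and starvation might shut down their FGF2 while leaving that response intact. I could reject a good model with every control passing.

I don't know that mouse cells behave this way. The support is a single human endometrial line, and some sarcoma cells maintain FGF signaling without serum. I will therefore stain for FGF2 at both serum levels, in wells that get no pulse.

Each level also needs vehicle, FGF2 at 10 ng/mL, infigratinib at 300 nM, and the combination, for 30 minutes with heparan sulfate at 5 µg/mL. I will divide puncta by nuclei.

Should ligand and drug-sensitive basal signal drop together in low serum, I will stay with full serum, then use neutralization and knockdown to exclude a serum-borne activator. If ligand holds steady, I can use the cleaner starved condition.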